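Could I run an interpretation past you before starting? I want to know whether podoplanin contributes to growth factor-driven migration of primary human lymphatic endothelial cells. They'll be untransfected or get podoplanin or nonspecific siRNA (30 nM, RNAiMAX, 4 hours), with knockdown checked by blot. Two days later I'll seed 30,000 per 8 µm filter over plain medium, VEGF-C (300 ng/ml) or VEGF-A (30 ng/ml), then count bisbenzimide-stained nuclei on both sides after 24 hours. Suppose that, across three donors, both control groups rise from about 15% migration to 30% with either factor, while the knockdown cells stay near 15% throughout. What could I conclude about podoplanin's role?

My first thought is whether the knockdown cells might simply be unwell. They still migrate at the normal 15% in plain medium, though, and the nonspecific siRNA leaves the response intact, so general toxicity or transfection stress is a poor explanation. Counting both faces also largely corrects for differences in attachment and cell number.

Could the treatment be depleting surface VEGF receptors? To erase both responses, it would have to substantially reduce VEGFR-2 signalling, and probably VEGFR-3 signalling too. Nothing here points to that, and the nonspecific siRNA covers effects of delivery. If losing podoplanin itself lowered the receptors, that would be a mechanism for its contribution, limiting only a claim of direct action. A sequence-specific off-target effect is less likely than the intended one, although different donors cannot exclude it and a second siRNA would largely settle it.

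Provided the blot confirms knockdown, I would conclude that podoplanin is needed for the roughly twofold increase in migration driven by VEGF-C and VEGF-A under these conditions, while basal migration tolerates its depletion. I would leave open whether it acts on receptors, downstream signalling or directional movement.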